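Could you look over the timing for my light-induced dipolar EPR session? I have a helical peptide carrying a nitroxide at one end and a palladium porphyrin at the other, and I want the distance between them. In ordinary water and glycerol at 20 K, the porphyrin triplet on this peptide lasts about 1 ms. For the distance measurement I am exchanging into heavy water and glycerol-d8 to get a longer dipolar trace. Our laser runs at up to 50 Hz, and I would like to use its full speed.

As far as triplet decay goes, you can use the full 50 Hz.

A move to deuterated glass calls for a longer planning lifetime when the triplet lasts on the order of a hundred milliseconds or more. Total decay is then so slow that losing about 1 s⁻¹ of solvent-assisted decay makes a real difference. Your 1 ms triplet already decays at 1,000 s⁻¹. A change of that size would lengthen it by roughly 0.1%, so your present value remains good for planning.

Calculate the ceiling as usual from f ≤ 1/[τ ln(1/r)], where r is the fraction allowed to survive until the next flash. With r = 0.01, it is about 220 Hz. At 50 Hz you wait twenty lifetimes, and essentially no triplets remain.

During setup, compare the signal per shot at 50 and 25 Hz, as you would for any sample. Slow nitroxide recovery or laser heating can impose a lower limit of its own. If the signals agree, collect the trace at 50 Hz.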